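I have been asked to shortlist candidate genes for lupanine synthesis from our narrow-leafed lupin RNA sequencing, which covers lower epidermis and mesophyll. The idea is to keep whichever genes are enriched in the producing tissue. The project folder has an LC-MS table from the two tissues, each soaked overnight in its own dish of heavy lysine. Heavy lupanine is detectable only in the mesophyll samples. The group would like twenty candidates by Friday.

My ranking could come out backward if I trust that table. Lupin peels in medium lose almost their whole alkaloid pool within hours, so their blank says little about synthesis. I need whole detached leaves drinking heavy lysine through their petioles, with peeling and freezing left until each harvest across 24 hours. I will see which fraction leads in labeled lupanine and percent labeling, and whether it simply received more labeled lysine. Lysine decarboxylase expression in fresh tissue will provide an independent check against import. Only then will I choose which tissue's genes to keep.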